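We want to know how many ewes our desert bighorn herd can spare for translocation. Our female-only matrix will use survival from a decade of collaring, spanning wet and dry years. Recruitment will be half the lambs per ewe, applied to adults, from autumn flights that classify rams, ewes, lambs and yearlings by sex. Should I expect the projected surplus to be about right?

People usually fear that survival was measured only in good times, but yours includes the dry years.

The softer number is the ratio, whose base has to be picked out by eye from similar individuals that contribute nothing to the top. Mistakes of that sort don't average away. Each one enlarges the base and lowers the rate, so more years of data simply give a more precise underestimate.

In bighorn surveys, yearlings of both sexes are probably often called ewes. Imagine 120 ewes, 20 yearlings of each sex and 48 lambs. If every yearling is miscalled, the ratio drops from 0.40 to 0.30, and your modelled adults produce just 36 lambs. So expect the surplus to err low, and you might cancel a move that the herd could afford. I can't say how low, because the share miscalled is unknown and varies between flights, even when some yearlings are listed separately.

Before setting a quota, recalculate each year's ratio, R, as lambs over the sum of ewes and male, female and unclassified yearlings. Rebuild that sum in the model, making female lambs 0.5 × R × (A + 2Y), with adult females A and yearling females Y taken at the lambs' census. The yearlings aren't breeding, and are doubled only to represent an equal number of young males. In the imaginary herd, 0.30 × (120 + 40) restores all 48 lambs, of which 24 enter your matrix.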